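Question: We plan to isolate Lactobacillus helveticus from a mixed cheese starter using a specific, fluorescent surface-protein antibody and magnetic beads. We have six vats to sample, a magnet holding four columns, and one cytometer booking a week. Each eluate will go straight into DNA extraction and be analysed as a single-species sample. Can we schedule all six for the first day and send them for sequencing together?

Best answer: Your schedule assumes that everything retained with a labelled cell is that kind of cell. Methods that treat an object as a unit also include whatever coats it. In tissue cytometry, for instance, cells that merely catch a secreted protein on their surface can be mistaken for the cells making it.

Here the coating could be other starter bacteria. You would overrate purity and might assign their genes to L. helveticus in all six samples.

With L. acidophilus, other species do adhere and get captured despite a specific antibody, probably via surface proteins. Treatment with 0.25% trypsin-EDTA for 15 minutes at 37 °C, after antibody and bead binding and before the column, can free them without abolishing fluorescence or capture. For your organism, both problem and cure need testing, so book a pilot first. Split one labelled sample, wash out any serum, and digest half. Examine eluates and flow-throughs by cytometry, and check purity by plating and sequencing. Shorten the digestion if recovery drops, and schedule the six once both purity and yield are acceptable.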